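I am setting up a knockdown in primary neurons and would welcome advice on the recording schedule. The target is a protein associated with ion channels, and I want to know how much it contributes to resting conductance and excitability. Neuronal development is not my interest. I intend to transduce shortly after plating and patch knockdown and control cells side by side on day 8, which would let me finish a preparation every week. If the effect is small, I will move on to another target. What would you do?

Find out whether day 8 represents the later effect before you use it to drop a target. In cultured mouse cerebellar granule neurons, DPP6 knockdown changes resting conductance much more at about two weeks than at 8–10 days, when the cells' electrical properties are still in flux. Side-by-side controls are essential, but they tell you only the size of the effect on the day you record. Your target and cultures may or may not behave that way, so run this check.

1. Split one preparation into enough sister cultures for two recording ages. Transduce the control and knockdown sets together and maintain them identically.

2. On days 8–10, record about ten control and ten knockdown cells. Use the readouts you intend for the main experiment, such as resting conductance and the smallest current that evokes a spike.

3. On days 14–18, record about ten more of each from the remaining cultures, with the same solutions and protocols.

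4. For each readout, subtract the control mean from the knockdown mean at each age. Compare the two gaps, since this shows whether early recording would understate your effect.

5. Compare the early controls with the late controls. A shift means that the baseline was still changing, even if the gap looks much the same.

6. If the gap grows or the controls shift, try days 14–18 first for the main experiment. Keep the early schedule only if the gaps are similar and the controls are too.

A growing gap could reflect electrical maturation, or perhaps the extra time available for the protein to disappear, but you would choose the later window in either case. Nor should you impose a two-week wait untested, because your system might allow the faster schedule. Give your next preparation to this comparison, and keep the target on your list until you have the later recordings.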